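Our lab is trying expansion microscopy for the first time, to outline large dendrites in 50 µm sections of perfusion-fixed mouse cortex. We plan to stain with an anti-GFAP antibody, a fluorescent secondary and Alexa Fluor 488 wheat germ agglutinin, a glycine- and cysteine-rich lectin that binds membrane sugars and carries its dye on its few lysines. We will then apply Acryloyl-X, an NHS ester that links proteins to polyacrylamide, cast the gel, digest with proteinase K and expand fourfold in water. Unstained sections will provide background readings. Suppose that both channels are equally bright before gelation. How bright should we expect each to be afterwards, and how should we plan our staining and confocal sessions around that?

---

Start with what happens to any label. Fourfold expansion increases volume sixty-fourfold, so even perfect retention leaves under two percent of the original dye concentration. Thin structures may dim less than that in a confocal image, but both channels will be much fainter.

Would they fade equally? Polymerization damages some dyes, particularly cyanines, but Alexa Fluor 488 generally survives well, so I would not blame the lectin's fluorophore. Poor penetration into the section would already be visible before gelation. The difference I cannot dismiss is anchoring.

Acryloyl-X reacts with free amines, mostly on lysines. After proteinase K, a dye stays only if its fragment is still tied to the gel. An antibody has many spare lysines, so a useful share of its dye survives. This lectin has few, and the dye already occupies some of them. Its sugar binding offers little security once the surrounding proteins are digested, and the stain comes after fixation, so the fixative has not crosslinked it. Its many disulfides might resist digestion and let a single anchor hold several dyes, which is why I am unsure of the extent, but an unanchored molecule can still wash out.

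The awkward part is that a faint green image would look just like ordinary dilution. Unstained sections reveal background but cannot tell diluted dye from lost dye, so you could waste sessions raising the laser power. Nor would GFAP rescue the experiment, since it marks astrocytes rather than dendrites.

I therefore expect dim but usable GFAP, at perhaps one percent of its starting concentration with a stable dye, and a considerably weaker lectin signal, possibly near background. I am fairly confident of that order, although results differ between labs on whether this lectin is poorly retained.

Before booking long sessions, take one pair of sections through the protocol, comparing the lectin-to-GFAP ratio in the same fields before and after. Stain one as planned, and give the other an anti-lectin antibody and an Alexa Fluor 488 secondary before Acryloyl-X, putting the signal on an anchorable protein. Use the antibody version for the main series unless the direct stain outlines dendrites just as clearly.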